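Add uranyl to a bacterial culture, and the early growth rate, read from its heat output, may barely move. Yet a later phase can change sharply. Even within one rate, a higher maximum and a poorer affinity for nutrients can cancel.

Now map a visual neuron with flickering bars. Each bar excites many overlapping inputs, and their sum can hide differences in shape that, in models, create a preference for one direction of motion. Both summaries conceal what their components are doing.

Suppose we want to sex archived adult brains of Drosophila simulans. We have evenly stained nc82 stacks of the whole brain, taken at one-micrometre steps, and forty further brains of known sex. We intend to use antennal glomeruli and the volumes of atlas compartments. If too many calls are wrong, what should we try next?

An atlas compartment is another sum. Its dimorphic patch corresponds to the distinctive input, and everything else inside the border dilutes it. We might wrongly declare the protocerebrum uninformative.

That happens in melanogaster, where the strongest differences cross compartment borders. Registration revealed them, but informed observers can see them in raw stacks and be almost always right. For simulans, this is only a lead.

So take half your known brains and compare matching slices. Before the glomeruli, look for male enlargement of the ring around the mushroom body peduncle, the arch above the central complex, their lateral junction and the pars intercerebralis. Score the other half blind, and proceed only if errors are rare.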